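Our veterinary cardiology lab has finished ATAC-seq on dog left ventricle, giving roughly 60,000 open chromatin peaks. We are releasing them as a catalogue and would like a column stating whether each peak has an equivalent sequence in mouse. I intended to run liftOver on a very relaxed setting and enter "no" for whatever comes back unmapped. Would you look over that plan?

That would put "no" beside too many peaks. Relaxing liftOver cannot find sequence missing from its chains, whereas a separately constructed alignment often can, even when its overall mapping rate is no higher.

Keep your run, using minMatch 0.1, and also check all peaks in the Ensembl EPO mammal alignment, with coordinates converted to the same assemblies. Enter "yes" if liftOver maps the peak or EPO pairs at least one of its bases with a mouse base. Label only what remains as "not alignable by either method".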